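Seeing mitochondria divide again, you might declare a cell lacking the protein Mff cured by its replacement. Yet stably supplied Mff can leave antiviral signalling broken, probably because a chemical modification biases it towards division. A visible success can conceal failure at a task with additional requirements.

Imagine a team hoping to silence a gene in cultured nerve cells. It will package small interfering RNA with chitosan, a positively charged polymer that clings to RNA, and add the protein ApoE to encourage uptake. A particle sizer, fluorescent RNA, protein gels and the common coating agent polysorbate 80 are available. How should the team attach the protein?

It is tempting to pick whichever recipe builds the most convincing particle, but inspection cannot reveal failure in a task not yet attempted. A tidy, protein-rich package resembles those dividing mitochondria, with delivery as the untested second job. The team could end up perfecting a dud.

The resemblance is only logical, and the remedy comes from related RNA packages. Polysorbate, which anchors ApoE on solid particles, can stop these softer complexes entering cells, despite normal size and charge and extra bound protein. Perhaps they unravel in culture medium.

Chitosan may share this weakness, which comparing uptake with and without polysorbate alone should reveal. Meanwhile, the team should add ApoE directly, starting at 12.5 micrograms per millilitre for an hour, and choose by uptake and silencing. Gains may be modest, being small with the standard polymer polyethyleneimine and larger with a water-repelling one.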